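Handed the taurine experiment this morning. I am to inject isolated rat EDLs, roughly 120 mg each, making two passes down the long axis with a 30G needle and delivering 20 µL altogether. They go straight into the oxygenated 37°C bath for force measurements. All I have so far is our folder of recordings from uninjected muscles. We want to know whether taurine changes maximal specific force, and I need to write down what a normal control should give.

First I will set my expected saline value at 0.7 times our uninjected maximum. Going by needle area, I would have allowed a few percent and blamed taurine for the rest. Yet the passes themselves cost around 30%, and this much saline adds nothing measurable. Taurine must therefore be compared with identically injected saline muscles. Support for the number is slim, so I will check it with untreated, dry-needle and saline groups, timed alike. I need 100–200 Hz for that, since twitches could falsely reassure me.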